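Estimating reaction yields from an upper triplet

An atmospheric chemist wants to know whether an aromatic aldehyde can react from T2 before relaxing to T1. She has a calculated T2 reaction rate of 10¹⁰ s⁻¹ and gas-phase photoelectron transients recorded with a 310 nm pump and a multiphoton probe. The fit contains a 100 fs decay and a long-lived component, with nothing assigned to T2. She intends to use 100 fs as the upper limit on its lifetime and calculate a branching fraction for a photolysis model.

The fraction of T2 molecules that react is kτ, where k is the reaction rate and τ is the total T2 lifetime. A lifetime of 100 fs gives 0.1%, whereas 10 ps would give 10%. Her limit holds only if the probe could have detected T2. Ionization mainly removes the excited electron without moving the hole, so a state with a deep hole may need more energy than the probe supplies. The fit then omits the step, and the yield comes out too low.

Establish the lifetime before calculating the yield.

1. Compute the leading configuration of every state, with a separate calculation for triplets. Mark triplets that lack a low-lying singlet counterpart, because visible singlets do not vouch for them.

2. Make the decisive check by deleting the excited electron and identifying the resulting cation state. The electron energy is eKE ≈ E(probe) − [E(correlated cation) − E(excited state)]. Use the total multiphoton energy, and evaluate both states at the excited state's geometry.

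3. Where eKE is negative or marginal, plan an extreme-ultraviolet measurement covering high binding energies. Closer delays cannot open a closed channel.

4. Preferably before that run, record broadband transient absorption in an alkane with the 310 nm pump. Use the magic angle, subtract the solvent signal and correct the chirp. Cover the first several picoseconds densely in both experiments.

5. Fit individual regions to sequential kinetics convolved with the instrument response. Seek matching decays and rises, and compare product bands with calculated absorptions.

6. Compare the techniques. An accumulating intermediate cannot be draining too fast to see, but vibrational cooling can imitate one, so try another solvent and seek gas-phase confirmation.

Use a gas-phase τ in the atmospheric model, since solution lifetimes can differ by as much as an order of magnitude or more. The deep-hole explanation has had little direct testing, and the higher-energy measurement is the way to check it. If all correlated cation states are easily reached, consider rapid decay or overlapping bands.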